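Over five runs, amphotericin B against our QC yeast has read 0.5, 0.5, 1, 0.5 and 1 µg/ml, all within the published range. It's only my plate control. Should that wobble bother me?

No. Broth microdilution is normally reproducible to within one doubling dilution either way, and your results cover just two adjacent dilutions, all in range. The true endpoint probably sits near 0.5 µg/ml, so small differences in inoculum or reading tip it into the next well.

Accept the runs and keep logging the values with the drug and medium lots. I'd only investigate an out of range result or a sustained upward drift, and would start with a fresh amphotericin stock, since it deteriorates with light and repeated thawing.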